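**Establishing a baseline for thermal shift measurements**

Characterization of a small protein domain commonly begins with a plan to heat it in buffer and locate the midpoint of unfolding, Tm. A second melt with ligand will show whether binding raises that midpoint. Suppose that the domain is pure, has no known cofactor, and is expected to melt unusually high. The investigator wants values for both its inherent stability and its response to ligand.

A value taken directly from the stock may overstate the domain's own stability. Such high midpoints can decline after treatment with Chelex resin, most likely because metal acquired from reagents had stabilized the folded state. A paired comparison is therefore the default.

Half of each stock is left untreated. Protein, buffer and ligand are treated individually with washed resin equilibrated to the assay pH, with 50 mg per mL for one hour as a starting point. After resin removal, solutions are held in metal-free plastic, and pH and concentration are verified. Both sets are melted in matched triplicates, with and without ligand, at every reported pH.

The treatment effect is Tm(untreated) − Tm(treated). When it lies within scatter, direct melting suffices. A larger drop requires controls, since resin may itself alter a sample: about 1 mM pH-matched EDTA should similarly lower the untreated Tm, and about one equivalent of zinc should restore the treated Tm. A true metalloprotein needs its native metal, but for a non-metalloprotein that passes these controls, report the treated baseline and measure ligand shifts from it.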